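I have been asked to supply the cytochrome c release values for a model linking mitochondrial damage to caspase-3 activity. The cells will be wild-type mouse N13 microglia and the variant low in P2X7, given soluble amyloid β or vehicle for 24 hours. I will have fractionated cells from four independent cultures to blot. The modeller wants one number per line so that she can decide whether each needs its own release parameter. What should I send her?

My first thought is the cytosolic band, but that could give her the wrong order. Under this treatment, wild-type N13 mitochondria lose roughly a third more cytochrome c than the variant's, while wild-type cytosol holds slightly less. She might merge two parameters that ought to differ.

So I need the mitochondrial fractions. I will blot them for cytochrome c and VDAC, confirm that amyloid leaves VDAC unchanged, and divide the first signal by the second. A sensible starting calculation is percentage loss = 100 × (1 − treated/untreated), with each line set against its own vehicle dish from the same culture.

How should I describe that number? Degradation or reduced synthesis could add to it, so I will call it loss and explain that it may not equal true release. The protein missing from the cytosol probably leaves in shed microvesicles, though injured cells could also leak it and drop debris. I won't ask her to build either route into the model as fact.

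I will send mitochondrial loss for each line, with its spread across the four cultures.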